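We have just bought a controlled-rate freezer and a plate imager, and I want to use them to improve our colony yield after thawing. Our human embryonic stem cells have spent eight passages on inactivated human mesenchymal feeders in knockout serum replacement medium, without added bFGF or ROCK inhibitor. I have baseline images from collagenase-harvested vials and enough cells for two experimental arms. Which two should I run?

Most people would try two cooling programs and keep the clumps intact. In your culture system, however, the clump harvest itself can cost colonies. Hold cooling constant and compare collagenase clumps with strained Accutase single cells, which can yield more even without ROCK inhibitor. Thaw each in triplicate onto fresh mesenchymal feeders, withholding bFGF because it suppresses single-cell recovery there. Around day 12, image undifferentiated, alkaline phosphatase-positive colonies and divide the mean count by the fraction of a harvested well seeded. The size of the gain is uncertain. Verify markers and karyotype before switching.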